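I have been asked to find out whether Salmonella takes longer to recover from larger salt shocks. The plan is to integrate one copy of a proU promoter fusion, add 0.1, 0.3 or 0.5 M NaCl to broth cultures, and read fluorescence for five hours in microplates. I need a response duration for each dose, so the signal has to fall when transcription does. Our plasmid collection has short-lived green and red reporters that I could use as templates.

I should start with mNeonGreen carrying the ASV degradation tag, and test it in the chromosome before running the salt series.

The tempting choice is whichever tag clears fastest on a plasmid. But there is a Salmonella strain in which AAV and LVA reporters, though visible on plasmids, give no plate reader signal from one chromosomal copy, even under a strong promoter. If mine behaved that way, I could mistake a real salt response for none. Untagged protein has the opposite fault, because it lingers and hides the recovery.

With ASV, I expect mNeonGreen to keep about 60% of its brightness and to halve within an hour or so of translation stopping. The same tag clears eGFP, mCerulean and mScarlet-I more slowly, so I won't borrow our red reporter.

Results vary from lab to lab, and my promoter and site may behave differently. My check will go as follows.

First, I will build untagged, ASV and AAV versions behind proU at the intended locus.

Second, I will induce three independent cultures of each and read them beside nonfluorescent cells. The untagged version must be clearly visible, or darkness in the others tells me nothing about their tags. I will include the lowest salt dose, since I need a usable curve there too.

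Third, I will stop translation with 10 µg/ml chloramphenicol and 50 µg/ml spectinomycin, and read fluorescence and OD600 every 10 minutes for three hours.

Fourth, I will subtract background, normalize to OD600 and divide tagged by untagged signal. Some fluorescent proteins keep brightening after synthesis ends, so the raw curve could understate decay.

If AAV is clearly visible, I will choose between the tags by how brief the responses are. If AAV is dark and ASV is visible and quick enough, the salt series gets ASV. If neither serves, I will run it with a plasmid reporter.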